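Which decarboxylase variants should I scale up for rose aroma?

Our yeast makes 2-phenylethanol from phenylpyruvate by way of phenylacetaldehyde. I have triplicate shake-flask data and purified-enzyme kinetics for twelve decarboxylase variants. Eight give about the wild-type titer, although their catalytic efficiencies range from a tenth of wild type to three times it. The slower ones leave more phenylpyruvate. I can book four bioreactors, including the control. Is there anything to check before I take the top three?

What stands out is that your enzyme releases phenylacetaldehyde, a reactive intermediate. At bioreactor flux, a fast decarboxylase may outrun the alcohol dehydrogenases. The aldehyde then damages cells and enzymes, which can itself leave substrate unconverted. Flasks usually carry less flux and can hide this. Your top three might all share the same problem, while a variant that holds its flask titer at a tenth of the efficiency might avoid it.

I would proceed like this.

1. Keep every variant that grows normally and gives roughly wild-type titer, judged against your triplicate scatter. Do not mark any down for leftover phenylpyruvate.
2. Calculate v = kcat × S/(Km + S) at low, middle and high plausible substrate levels, and divide by the wild-type value at each. Compare kcat/Km as well, since the concentration inside the yeast is uncertain.
3. Give one reactor to the slowest variant you kept. This is the most important change to your plan. Give the others to wild type, the best flask producer, and whichever variant fills the largest remaining activity gap. If the titers are tied, preserve the spread.
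4. Sample product, phenylpyruvate and biomass throughout, along with the aldehyde if you can. Better growth and conversion at lower activity point to overload. Check that separately by putting wild type under a weaker promoter.
5. Repeat the winner and try it in fed-batch before making more mutations. A batch winner can still stall during feeding. If it does, examine the aldehyde-reducing enzyme and whether it draws on NADH or NADPH.

Support for this approach is limited, and it does not show that slower enzymes are usually better. It justifies one reactor to find out. If stronger decarboxylase expression turns out to raise reactor titer without hurting growth, return to your fast candidates.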